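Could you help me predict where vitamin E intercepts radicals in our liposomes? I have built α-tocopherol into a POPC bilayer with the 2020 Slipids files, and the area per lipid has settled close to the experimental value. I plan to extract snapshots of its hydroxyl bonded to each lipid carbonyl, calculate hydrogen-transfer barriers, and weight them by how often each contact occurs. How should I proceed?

Validate those weights first. The 2020 release improves headgroup and glycerol order but roughly quadruples the sn-1 order error and levels the two esters, all without changing the area.

Run pure POPC with both original and 2020 Slipids. For each C2 and C3 hydrogen, compare S = ⟨3cos²θ − 1⟩/2 with NMR, where θ is the C–H angle to the bilayer normal. Then confirm that the sn-1 ester lies deeper than sn-2 beyond block-averaged uncertainty. Expect these checks to favor the original. Effects on solutes are untested, so calculate your weights with both.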